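Plenty of ANGPTL3 in a blood test might be read as plenty of lipase inhibitor. Yet this protein inhibits as a three-chain assembly, and ordinary antibody assays also count the apparently inactive single chains that seem to predominate in serum.

A heavy pellet of the structural protein Gag can similarly be mistaken for non-infectious virus-like particles. A mutant that builds no recognisable particles can still yield one, probably because its aggregates sediment on membrane scraps. Each assay pools different states of one molecule.

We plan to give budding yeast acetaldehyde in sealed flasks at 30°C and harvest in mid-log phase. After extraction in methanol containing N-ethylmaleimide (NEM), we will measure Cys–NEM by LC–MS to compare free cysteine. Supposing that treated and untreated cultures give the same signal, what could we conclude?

This target also has a second state, and counting both can conceal a transfer between them. Acetaldehyde binds cysteine reversibly, creating an equivalent of the single chains or aggregates. As NEM removes free cysteine, the adduct should release more, so we could not conclude that the free pool was unchanged.

In cancer cells given pyruvate, even mild NEM extraction counts bound cysteine and can entirely mask sequestration. For yeast this is a suspicion to test. Extract parallel cultures without NEM and look for the acetaldehyde adduct and for 1DC and 3GC, the irreversible products of cysteine and triose phosphates. Confirm these against labelled standards and check that they follow cysteine supply. Because acetaldehyde can disturb glycolysis, measure triose phosphates as well. If those hold steady, more adduct with less of both conjugates would support sequestration.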